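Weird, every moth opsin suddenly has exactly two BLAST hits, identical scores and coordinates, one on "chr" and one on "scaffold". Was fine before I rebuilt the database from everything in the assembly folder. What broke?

You most likely put the same assembly into the database twice, once with "chr" names and once with "scaffold" names, because the folder holds both an original and a renamed FASTA. Identical coordinates make real duplication very unlikely.

Run `grep -m 3 '^>'` on the FASTA files to find the two versions. Then rebuild from just the one whose names match your GFF, using `makeblastdb -in genome.fa -dbtype nucl -parse_seqids -out moth_clean`. Point BLAST at that new name and rerun one opsin, and the extra hit should be gone. Redo any other searches made since the rebuild too, as their hit counts and E-values will be off.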